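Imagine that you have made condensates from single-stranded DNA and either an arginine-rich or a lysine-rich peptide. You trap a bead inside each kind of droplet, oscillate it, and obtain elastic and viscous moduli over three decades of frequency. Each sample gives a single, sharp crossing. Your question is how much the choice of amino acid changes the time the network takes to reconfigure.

Most of you would invert the crossing frequency. But try some arithmetic on an imaginary fluid with two equally viscous modes, at 20 and 400 milliseconds. Its curves cross just once, and the inverse is about 22 milliseconds. You would have missed the slow mode almost entirely. This drift toward the fast time takes over once the fast viscosity passes roughly a quarter of the slow one, so your two peptides could even swap places.

What you should do is fit two Maxwell components to both moduli together. Write G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], with ω in radians per second and the same nonnegative viscosities and times in each. Check that the second component earns its place, using residuals and an information criterion.

Then compare the longer times, τ₁, which we interpret as network reconfiguration. The shorter ones we attribute to conformational motion. Bootstrap your replicates, make sure that you measured below 1/τ₁, and quote the fast time and viscosity ratio too.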